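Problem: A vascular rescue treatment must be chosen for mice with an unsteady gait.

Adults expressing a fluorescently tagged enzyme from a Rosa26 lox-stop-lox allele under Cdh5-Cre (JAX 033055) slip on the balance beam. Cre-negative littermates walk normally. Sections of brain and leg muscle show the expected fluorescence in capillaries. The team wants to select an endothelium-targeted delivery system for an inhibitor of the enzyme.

Possible cause: The enzyme may be acting in sensory neurons. This driver also recombines nearly all lumbar dorsal root and nodose ganglion neurons, probably during a brief embryonic window. Fluorescent capillaries confirm endothelial expression without showing that it is exclusive, so vascular delivery could miss the responsible cells.

Check: Section dorsal root ganglia from several untreated adults. Stain for NeuN and CD31, then count the proportion of neurons bearing the tag, with vessels as positive controls and tag-negative littermates for background. Assess sympathetic ganglia separately, because stellate neurons remain unrecombined. The evidence is narrow, and your allele may differ.

Remedy: Postpone choosing the delivery system. Cross the same allele to Tie2-Cre (JAX 008863), which targets endothelium and blood lineages but spares dorsal root ganglion neurons. Confirm comparable endothelial enzyme activity in both crosses and repeat the beam test.

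Decision: If both crosses slip, vascular rescue is reasonable once blood cells have been considered. If only mice with recombined neurons slip, plan treatment that reaches those neurons, while allowing that endothelium may contribute.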